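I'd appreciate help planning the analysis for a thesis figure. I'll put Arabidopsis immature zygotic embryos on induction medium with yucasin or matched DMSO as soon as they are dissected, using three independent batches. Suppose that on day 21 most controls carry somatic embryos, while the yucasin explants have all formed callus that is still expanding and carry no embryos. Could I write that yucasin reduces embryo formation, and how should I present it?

Yes, you could. A zero on yucasin is inconclusive when the explants have died or nobody knows whether they lived. That is a real concern with Columbia bent-cotyledon embryos plated directly on B5 containing it. In the outcome you describe, however, the explants are still making callus on day 21. They are alive, so death cannot explain the missing embryos, and you would have no need to repeat the work with a day of preculture.

Here is how I would prepare the figure.

1. For each plate, record the explants plated, those growing and those bearing somatic embryos.
2. Plot the percentage forming embryos for each treatment, showing the three batches separately and treating them as your replicates.
3. Add photographs at the same scale, so that readers can see the treated callus beside the embryogenic controls.
4. Give the yucasin dose, solvent concentration, start time and number of growing explants in the legend.

Keep your schedule, and if the plates look as you suppose, report that yucasin reduced somatic embryo formation in living, growing explants.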